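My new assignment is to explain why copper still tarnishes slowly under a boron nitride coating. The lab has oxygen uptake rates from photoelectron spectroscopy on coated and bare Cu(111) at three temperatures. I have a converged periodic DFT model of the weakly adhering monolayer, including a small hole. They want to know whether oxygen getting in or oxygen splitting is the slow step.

Before submitting jobs, I have to decide how the coating may move. Default relaxation lets the entire periodic sheet glide away from an awkward transition state, although the real coating might be held by distant regions. Locking every coordinate would deny it room to bulge. Since nobody knows its alignment during oxidation, either shortcut could distort a barrier enough to change my answer.

I will therefore run everything twice from one starting geometry, first with the coating unconstrained and then with its atoms' x and y fixed and z free. Oxygen and the top copper layers relax both times. Each run needs nudged elastic bands for O₂ passing through the hole and for dissociation, at the relevant coverage. Bare copper is my reference.

Keeping the energies separate, I will calculate k = (k_BT/h) exp(−ΔG‡/k_BT), add pressure and site area factors, and solve both uptake models. Then I will scale each step's forward and reverse constants together. If the same step controls both models, I can report it. Otherwise, both possibilities stand.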